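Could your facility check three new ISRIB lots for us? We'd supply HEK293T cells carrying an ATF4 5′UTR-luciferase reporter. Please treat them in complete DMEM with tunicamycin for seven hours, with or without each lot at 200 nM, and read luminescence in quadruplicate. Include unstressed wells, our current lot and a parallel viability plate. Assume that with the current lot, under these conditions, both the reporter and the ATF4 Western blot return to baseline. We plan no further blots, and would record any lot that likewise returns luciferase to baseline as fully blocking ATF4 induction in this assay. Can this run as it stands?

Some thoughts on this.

The main question is whether baseline luciferase can stand in for baseline ATF4 protein. ISRIB loses effectiveness when eIF2α phosphorylation is very high, and a reporter need not follow the endogenous protein under every stress. Here, however, the blot and reporter already agree with the same cells, stressor, medium and duration. Changing the lot of the same compound gives little reason for them to diverge.

A new lot could lower the signal falsely by killing cells or by containing a luciferase or translation inhibitor. The viability plate covers the first possibility. For the others, an impurity at 1% would be present at only about 2 nM, so it would have to be exceptionally potent. To produce a false pass, it would also need to occur in a lot lacking adequate ISRIB activity and happen to bring the signal to about the unstressed level. That combination is remote.

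ISRIB typically acts in cells at around 5 to a few tens of nanomolar, making 200 nM roughly ten to forty times the half-maximal concentration. A lot with half the active content could therefore still pass. This would matter for a claim of equal potency, but the proposed record says only that induction is fully blocked in this assay. Serious degradation or failure to dissolve would leave residual signal, visible beside the current lot. Seven hours is already known to give a usable response, and quadruplicates with stressed and unstressed wells should resolve a return to baseline.

Yes, this can run as it stands. A lot that returns luciferase to baseline with viability preserved can be recorded, with high confidence, as fully blocking ATF4 induction under these conditions, without further blots.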